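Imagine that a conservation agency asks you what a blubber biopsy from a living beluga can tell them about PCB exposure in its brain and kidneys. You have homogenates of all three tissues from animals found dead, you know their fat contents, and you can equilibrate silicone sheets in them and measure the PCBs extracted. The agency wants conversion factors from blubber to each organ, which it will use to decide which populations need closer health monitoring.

Your conversion factors are ratios, so any error that differs between tissues passes into every later prediction. Here is such an error. The sheets soak up lipid, the lipid brings PCBs along, and your instrument counts those too.

Would it cancel? Only if all tissues gave up equal amounts of lipid, and you should expect differences of twofold or more. Could you predict it from fat content? Brain is fattier than kidney, yet you should plan on a weight gain near 0.3% in brain and 0.6% in kidney. You have to ask each sheet how much it gained.

So take solvent-cleaned, dry sheets, 125 to 350 micrometres thick, and put each on a microbalance. Call that mass m. Bury them in enough tissue that they draw off under 5% of the PCBs, and hold them at 4 °C. Blubber can sit still for two or three days. The lean organs need seven to nine days, with eight to ten relocations daily.

Then wipe them, rinse quickly with water, dry them and weigh again. The increase over m is your fraction f. Only now do you extract, subtracting the blank to get the amount A. Write this down: C = A/[m(1 + Kf)]. K is the lipid/silicone partition coefficient for your congener, with 23 as a crude substitute, and K times C gives the lipid-based concentration. Within each whale, divide the organ's value by the blubber's, and you have your factor.

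Work it out uncorrected as well. Suppose the blubber sheet gains 1.2% and the brain sheet 0.3%. The readings are inflated by 1.28 and 1.07, so your factor comes out about 16% low. Apply that to an accurate biopsy result and you understate brain exposure.

Please treat my percentages as tentative. The evidence is slim, some animals may go the other way, and weight merely stands in for lipid. Test the weighing with blanks and replicates, and make sure different thicknesses give the same C before you send the agency anything.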